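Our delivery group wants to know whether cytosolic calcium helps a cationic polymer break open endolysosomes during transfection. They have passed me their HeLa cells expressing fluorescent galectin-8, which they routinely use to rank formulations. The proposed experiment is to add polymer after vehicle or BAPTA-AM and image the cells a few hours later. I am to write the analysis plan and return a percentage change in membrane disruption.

The routine calculation divides galectin-8 spots with chelator by spots with vehicle, but that confuses fewer holes with poorer detection. Galectin-8 can need Ca²⁺ leaking locally to be recruited, so BAPTA-AM might blank the reporter while the polymer works as well as ever. This is known from macrophage phagosomes and is unestablished for polymers or overexpressed reporters, so I need to test it by co-staining.

I will stain endogenous galectin-3, which can still accumulate under chelation, alongside an endolysosomal marker. Vehicle, BAPTA-AM and equimolar EGTA-AM, the slower chelator, will each get wells with and without polymer. Using masks drawn independently of the reporter, I will calculate ΔD as mean galectin-3-positive compartments per cell with polymer minus the mean without. Provided the vehicle response is clear and unsaturated, each experiment's percentage change is 100 × (ΔD with chelator / ΔD with vehicle − 1).

I will present galectin-8 separately, and suspect failed recruitment if it alone drops. Because galectin-3 favours large ruptures, I will use preloaded dextran release to examine smaller leaks or confirm a fall in both markers.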